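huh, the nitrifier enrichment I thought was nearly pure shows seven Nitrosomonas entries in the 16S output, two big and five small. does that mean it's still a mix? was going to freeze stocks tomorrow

Not necessarily. One Nitrosomonas strain can show up as several entries when reads get split among similar references. They typically have just one 16S copy, though, so two different abundant sequences would suggest two strains.

Check the denoised sequences behind the two big entries, comparing the same region. The five small ones could well be read errors or misassignments, especially if they're only a base or two from a big one. For purity, look at what isn't Nitrosomonas, and plate some on R2A for a week or two to catch heterotrophs.

Freeze tomorrow either way, labelled as an enrichment. Save a pellet for DNA, and keep the culture going until a thawed vial makes nitrite, since nitrifiers can revive poorly. If you need a single strain, do dilution to extinction afterwards.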